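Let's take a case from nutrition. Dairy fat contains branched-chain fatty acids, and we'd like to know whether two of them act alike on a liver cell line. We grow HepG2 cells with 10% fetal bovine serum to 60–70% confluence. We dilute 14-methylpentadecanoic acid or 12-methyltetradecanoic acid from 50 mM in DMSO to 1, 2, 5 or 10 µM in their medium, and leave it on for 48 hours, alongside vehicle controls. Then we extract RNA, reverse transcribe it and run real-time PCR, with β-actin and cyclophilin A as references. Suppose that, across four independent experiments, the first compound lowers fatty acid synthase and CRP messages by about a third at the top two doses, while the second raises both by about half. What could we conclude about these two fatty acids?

The top dose is only 10 µM, which matters when we ask whether these changes might simply reflect injured cells. Diluting from 50 mM leaves at most 0.02% DMSO, far below what troubles HepG2 cells, and our vehicle controls account for the solvent. Saturated fatty acids generally need roughly a hundred micromolar or more to harm these cells, and the albumin in 10% serum will bind much of the little we add. We also normalise to two reference genes, so having fewer cells would not itself lower a message. Toxicity is therefore an implausible explanation.

We can conclude that the two fatty acids do not act alike in HepG2 cells. At 5 and 10 µM over 48 hours, the iso compound, 14-methylpentadecanoic acid, lowers the messages for a lipogenic enzyme and an inflammatory marker, while the anteiso compound, 12-methyltetradecanoic acid, raises both. They differ in chain length as well as branch position, so we credit the effects to these particular molecules, and we should not treat dairy branched-chain fatty acids as interchangeable.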